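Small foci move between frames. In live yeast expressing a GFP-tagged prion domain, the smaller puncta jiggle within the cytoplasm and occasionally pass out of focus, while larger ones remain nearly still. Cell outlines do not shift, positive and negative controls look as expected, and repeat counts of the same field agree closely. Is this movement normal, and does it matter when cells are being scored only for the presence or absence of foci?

Yes, the movement is normal, and it doesn't matter for scoring presence or absence. Small aggregates are jostled around the cytoplasm, while large ones diffuse slowly and often sit at a deposit site beside the vacuole. Your stationary outlines rule out drift, and your controls and repeat counts show that the scoring works.

The only way it can affect a score is if a cell's sole focus is outside the focal plane at that moment, which slightly undercounts positives in single images. A few routine habits cover that:

- Focus through each cell, or take a stack spanning its depth, usually 5 to 6 micrometers in steps of about 0.5, and score the maximum projection.
- Keep exposures around 100 to 200 milliseconds if the signal allows, so that small foci don't blur into the background.
- Call a cell positive if it has at least one clear focus in any plane, and use the same number of planes or frames for every sample, since looking longer finds more.

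A moving focus can appear twice in a stack, but the cell is positive either way. If you later want the number or size of foci per cell, faster imaging or brief formaldehyde fixation, checked against live cells, would help. For the present assay, carry on with live cells and keep the counts you have.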